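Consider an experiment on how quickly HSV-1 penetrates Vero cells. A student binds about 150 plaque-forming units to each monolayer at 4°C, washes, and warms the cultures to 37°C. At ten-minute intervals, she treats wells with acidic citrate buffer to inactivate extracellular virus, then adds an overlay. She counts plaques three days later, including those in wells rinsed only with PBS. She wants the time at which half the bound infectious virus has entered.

Cold binding falls short when samples must share a stage of gene expression, because much of the timing variation apparently develops after genomes reach the nucleus. Such experiments benefit from a shift to 39°C and a multiplicity near 20.

Here, however, the readout is a plaque counted days later. A virion protected from acid scores whether its genes start early or late, so the standard 37°C design is appropriate. Divide each count by the mean PBS control count, plot this fraction against treatment time, and interpolate where it reaches one half.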